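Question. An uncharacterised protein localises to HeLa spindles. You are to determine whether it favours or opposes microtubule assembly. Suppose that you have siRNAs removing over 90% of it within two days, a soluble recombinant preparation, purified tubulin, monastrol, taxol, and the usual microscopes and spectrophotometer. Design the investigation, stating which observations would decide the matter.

Model answer. Incomplete knockdown is the usual concern, but removal of over 90% makes it a minor one.

The difficulty lies in choosing between two opposite hypotheses. An observation that both can produce cannot decide between them, even if it is traditionally credited to one.

Asymmetric monoasters rescued by taxol are such an observation. They are associated with faster growth, yet can also follow depletion of an assembly promoter, which would then be mistaken for an inhibitor. The cause is unknown, and since laboratories disagree, the direction should be checked for each protein.

I would score asters after three hours in 70 µM monastrol, with and without 2 nM taxol, solely as evidence of involvement in spindle dynamics. Two other assays would decide. In cells, I would measure spindle regrowth after an hour on ice, sampling time zero to account for cold-resistant remnants. In vitro, I would follow polymerisation at 340 nm with 1 µM protein, at tubulin concentrations where controls do and do not assemble, confirming filaments by microscopy. Slower regrowth after depletion together with enhanced polymerisation would identify a promoter, while the reverse pair would indicate an inhibitor.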